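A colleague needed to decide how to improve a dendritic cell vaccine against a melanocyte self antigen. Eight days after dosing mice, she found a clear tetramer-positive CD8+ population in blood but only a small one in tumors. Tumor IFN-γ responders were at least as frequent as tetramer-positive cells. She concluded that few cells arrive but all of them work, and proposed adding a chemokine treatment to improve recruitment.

Neither conclusion is secure. In tumors, recently primed self-reactive cells can escape tetramer staining yet respond weakly to abundant peptide, making an impaired population look small and healthy. She should compare background-subtracted tetramer/IFN-γ ratios: below one in tumor and near one in blood suggests undercounting. That pattern has limited support, so her own samples must decide. Before pursuing recruitment, she should compare tumor with spleen for peptide sensitivity, IFN-γ per responding cell and CD107a exposure. Deficits there would mean that the cells already arriving need help.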